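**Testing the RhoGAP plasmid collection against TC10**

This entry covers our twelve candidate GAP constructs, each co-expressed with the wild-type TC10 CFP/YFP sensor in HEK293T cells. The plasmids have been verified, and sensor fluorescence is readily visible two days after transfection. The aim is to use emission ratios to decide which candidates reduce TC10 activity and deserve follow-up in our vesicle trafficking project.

1. Grow cells in coated, clear-bottom plates and **keep them attached through the reading**. Trypsinizing for a cuvette sends this sensor from nearly fully active to baseline, so real GAPs look inactive. Treating every sample alike cannot recover the lost range.
2. Include sensor alone, active and inactive mutant sensors, p190RhoGAP, Rap1GAP1 and a sensor-free blank. These establish range, specificity and background.
3. At about 48 hours, rinse, fix in 3.7% formaldehyde for 15 minutes, and wash with PBS. Compare with live attached wells to verify that fixation preserves the range.
4. Excite from below at 433 nm, sampling several positions because monolayers vary. Subtract the blank and calculate R as emission at 527 nm over emission at 475 nm.
5. Calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone, expecting nearly one. A value near zero, or no decrease with p190RhoGAP, makes negatives uninformative.
6. Confirm decreases in at least three independent transfections. Hits may still act indirectly.
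7. For GEFs, trypsinize deliberately, because activation needs a low starting signal.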